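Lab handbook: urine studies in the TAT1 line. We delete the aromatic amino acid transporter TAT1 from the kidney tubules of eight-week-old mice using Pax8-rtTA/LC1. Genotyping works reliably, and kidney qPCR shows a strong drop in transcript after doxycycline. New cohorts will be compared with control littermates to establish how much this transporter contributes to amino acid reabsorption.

Book collections for five weeks after induction starts. Tubular cells are long-lived, so at two weeks the cortex may still hold most of a stable transporter despite having little transcript.

1. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30, so drug exposure matches.
2. Start age-matched groups on isocaloric 18% or 40% casein by day 28. Spare capacity can hide a defect on normal protein.
3. Habituate to metabolic cages on days 32–34, offering food for 16 hours from lights-off to synchronize intake.
4. Collect urine on days 35–36, then plasma and kidneys. Measure all amino acids, because cooperating exchangers may be affected.
5. Immunoblot cortical and medullary membranes separately, because whole kidney can conceal slower loss in cortex, where most reabsorption occurs. Co-stain sections with B0AT1 to identify proximal tubules.
6. Calculate depletion as 1 − (normalized knockout signal/normalized control signal). Aim for about 90% in cortex before trusting a mild phenotype.

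This timing rests on limited evidence from LAT4, so first blot pilot mice at two, four and five weeks.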